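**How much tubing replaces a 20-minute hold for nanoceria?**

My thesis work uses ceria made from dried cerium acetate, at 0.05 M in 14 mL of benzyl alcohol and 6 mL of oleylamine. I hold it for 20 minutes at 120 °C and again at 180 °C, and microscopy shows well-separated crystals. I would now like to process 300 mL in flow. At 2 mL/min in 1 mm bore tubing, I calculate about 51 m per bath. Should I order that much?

**Best answer**

You can start with just 3 m per bath and 3 m for cooling. The bigger issue is that an undivided stream of this mixture will clog.

Keep your 2 mL/min, and tee in water at 1.5 mL/min before any heating. The water will boil, and you want it to. As far as anyone can infer, the vapour keeps the tube clear by carrying the organic droplets onward while ceria forms in them. Resist adding a pressure regulator to stop the bubbling. Simply fix the open outlet in a vented container behind your hood shield.

Boiling also defeats your length calculation, so clock a tracer and alter the coils according to recovery. The yellow product collects in the bottom phase and needs washing with ethanol and cyclohexane.

Your 300 mL should give a couple of grams, of which around a fifth is water, ligand and carbonate. Expect uniform crystals at roughly double the flask size, and confirm that by microscopy. Slow fouling remains possible, so compare fractions across the run.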